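Electrical pacing is meant to make cultured heart cells comparable by giving them one beating rate. It can also conceal genetic differences in beat duration, probably because each stimulus arrives before the cells' starting voltages have drifted apart.

Antibody added to living endothelial cells is meant to mark where they secrete a protein. It also traps that cargo. Combined with an actin-disrupting drug, it makes secretory granules fuse together far more often, probably by stalling membrane retrieval, and the drug gets the credit.

Whether it hides a difference or creates one, an identical procedure can act unequally on different groups.

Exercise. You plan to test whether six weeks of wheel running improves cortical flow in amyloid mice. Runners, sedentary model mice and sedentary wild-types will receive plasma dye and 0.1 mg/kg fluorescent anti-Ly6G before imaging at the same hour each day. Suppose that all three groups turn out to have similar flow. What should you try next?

Solution. Every reading follows a procedure that touches the cells responsible for capillary blockage. As with the endothelial antibody, its effect may depend on the state of the recipient. As with pacing, the likely result is concealment: sedentary model mice may have the most stalls to lose, leaving running little to improve. You could discard a useful intervention.

Anti-Ly6G can raise flow in amyloid mice, but not wild-types, even at this non-depleting dose, probably by making neutrophils less adhesive. Evidence across laboratories is mixed, so test this before prolonging the training. In antibody-naive mice, record flow and stalls with dye alone. Then give antibody or isotype control and follow the same regions. Masking should appear as an antibody-specific rise in sedentary model mice. Judge running from the pre-injection values.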